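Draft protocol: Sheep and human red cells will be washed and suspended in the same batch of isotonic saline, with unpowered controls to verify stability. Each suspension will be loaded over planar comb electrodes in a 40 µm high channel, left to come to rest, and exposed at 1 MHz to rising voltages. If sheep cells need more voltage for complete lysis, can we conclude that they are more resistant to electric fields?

Osmotic damage would be the usual objection, but the shared isotonic buffer and the controls cover it. My concern is that equal voltage is being taken for equal exposure, although the specimens can migrate within a very patchy field. When the stress being tested also drives its subjects to safety, the endpoint mixes toughness with escape.

Resting human cells are driven onto the electrode centres by negative dielectrophoresis, and outlast voltages that lyse every cell in a stream. Sheep cells probably are too, though perhaps not equally. Any difference could thus reflect shelter, or heating during a long ramp, and would not establish resistance. Compare the species in motion:

1. Note in a brief static exposure whether each species gathers on the centres.
2. Pump each at 1–2 mm/s, confirming that cells exit with the power off.
3. Apply the highest voltage, wait several transit times, and compare outlet with inlet. Exclude accumulation and runs approaching 50 °C.
4. Let the chip cool, and lower by 1 V until survivors appear, confirming by effluent counts.
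5. Repeat at several speeds, and compare the species' thresholds only at matched speeds.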